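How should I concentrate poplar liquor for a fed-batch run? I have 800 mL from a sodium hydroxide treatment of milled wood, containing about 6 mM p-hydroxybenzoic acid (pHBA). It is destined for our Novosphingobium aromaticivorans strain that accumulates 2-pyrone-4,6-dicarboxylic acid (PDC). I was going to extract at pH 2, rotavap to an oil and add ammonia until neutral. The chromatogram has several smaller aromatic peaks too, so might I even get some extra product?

Don't count on a bonus. At pH 2 you collect unwanted acids too, and neutralizing them can push ammonium to around four times your pHBA. The resulting inhibition can cost over half the yield, outweighing those little peaks.

Set the liquor to pH 5.5 instead, where stronger acids should mostly stay in the water, and shake it twice with 800 mL of ethyl acetate. Then back-extract the combined solvent with about twenty 200 mL portions of plain water, topping up the ethyl acetate to keep at least 500 mL. Assay the portions to see when to stop. Rotavap the pooled water to 75 mM pHBA and neutralize with ammonium hydroxide, as sodium inhibits more.

Now divide ammonium by pHBA, in moles. You want nearly 1, so repurify or dilute anything much higher. Supply 45 mM pHBA overall with 50 mM glucose, in doses that keep reactor pHBA under 20 mM. Total ammonium, counting pH control, should remain below about 100 mM.

This recipe is only lightly tested, and organic inhibitors may matter too. Check your spent liquor for losses and your culture for accumulating protocatechuate or pHBA.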